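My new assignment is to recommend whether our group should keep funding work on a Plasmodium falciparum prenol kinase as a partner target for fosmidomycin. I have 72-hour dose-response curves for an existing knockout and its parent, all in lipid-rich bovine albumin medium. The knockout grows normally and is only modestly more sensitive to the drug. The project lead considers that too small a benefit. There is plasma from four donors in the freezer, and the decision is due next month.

I can't judge this target from albumin alone. The kinase lets parasites use external prenols when their own synthesis is inhibited, so its apparent value depends on the medium. Human plasma at just 10% provides enough protective lipid, probably geranylgeraniol, that delipidation should lower the parent's IC50 about threefold. The gap between the lines could be considerably wider in plasma. Normal knockout growth tells me little, because salvage is dispensable without drug.

First, I'll keep half of each donor's plasma whole and delipidate the rest, so every donor is its own control.

Second, I'll dialyze off the solvent and give the delipidated medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, none of which substitutes for prenols.

Third, I'll find the parent's whole-plasma IC50 and center its delipidated series on one third of that. I'll pilot twofold steps, sixteenfold each way, adjusting until I see both plateaus. The knockout needs much lower doses, since it could be around ten times more sensitive in plasma.

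Fourth, I'll run both lines in the paired media and albumin together, with one duration and readout. I'll calculate IC50(whole)/IC50(delipidated) per donor and IC50(parent)/IC50(knockout) per medium, averaging on a log scale.

Fifth, I'll add a 5 µM geranylgeraniol arm, extending its doses well over tenfold upward. Only the parent should be rescued, and the knockout should barely respond to delipidation. Matching shifts would make me suspect something else, such as leftover solvent.

I expect some gap to survive delipidation, because red cells or incomplete extraction may leave prenols. Albumin supplies them too, so neither medium represents zero salvage.

My recommendation will rest mainly on the gap in whole plasma. The expected sizes are thinly supported, so I'll use my own measurements and make no promise of clinical benefit.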